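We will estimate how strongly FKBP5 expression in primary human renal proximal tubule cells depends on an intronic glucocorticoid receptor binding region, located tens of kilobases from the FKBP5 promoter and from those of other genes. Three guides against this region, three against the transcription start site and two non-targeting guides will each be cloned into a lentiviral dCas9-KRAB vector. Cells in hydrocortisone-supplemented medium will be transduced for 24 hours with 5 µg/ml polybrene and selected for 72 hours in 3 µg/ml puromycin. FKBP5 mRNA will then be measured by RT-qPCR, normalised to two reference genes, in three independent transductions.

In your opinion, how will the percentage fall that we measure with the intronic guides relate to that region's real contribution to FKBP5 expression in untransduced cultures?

If I imagine getting the wrong number even though the start-site guides worked and the non-targeting guides looked normal, I land on the step neither checks: what dCas9-KRAB actually does at the intron.

My first thought is that repression could spread and silence the neighbourhood. To fake an enhancer effect, it would have to reach the FKBP5 promoter or a gene that regulates FKBP5. Over a few days, KRAB repression is usually concentrated within a kilobase or a few of the guide, whereas these promoters are tens of kilobases away. Longer-range effects, including through looping, are possible, but I wouldn't expect them to dominate here.

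Could dCas9 simply obstruct polymerase within the gene? In human cells that is generally weak so far downstream of the start site. It also depends on strand and position, so a similar fall with guides on both strands would make it an unlikely explanation.

The more probable error is incomplete silencing. Harvest comes only about four days after adding virus, and the repressor must accumulate before existing mRNA can decay. The start-site guides reveal much of that shared shortfall, but cannot show that the intronic guides fully disable their target. If the region supplied 60% of expression and was 80% silenced, I would measure a 48% fall. That shifts the number without changing the conclusion, and the hydrocortisone should keep the region active, so there is something to repress.

I therefore expect the fall to be a reasonable, probably somewhat low, estimate of how much FKBP5 expression depends on this region in untransduced cultures in the same medium. I would run it as planned and report each guide against the non-targeting controls, with the start-site knockdown alongside. Dividing the intronic fall by the start-site fall gives a rough correction for incomplete repression, assuming similar guide efficiency.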